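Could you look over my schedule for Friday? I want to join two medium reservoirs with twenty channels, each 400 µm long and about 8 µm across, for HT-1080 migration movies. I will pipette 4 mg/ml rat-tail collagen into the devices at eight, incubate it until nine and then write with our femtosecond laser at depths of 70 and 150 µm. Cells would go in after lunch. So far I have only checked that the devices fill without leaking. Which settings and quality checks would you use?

Move the casting to Thursday morning. Collagen that is an hour old looks solid, but the channels that laser-made bubbles open in it close as those bubbles collapse. You could lose all twenty.

Before casting, treat the devices with aminosilane followed by glutaraldehyde so that the gel stays attached. Set the collagen, cover it with buffer and leave it for about 24 hours. That wait is a working recipe, and the true minimum is unknown.

On Friday, calibrate on a spare Thursday gel, starting at 800 nm and 1.2–1.4 W through a 40×, 0.8 NA water objective. Reduce the scan speed until cavitation gives lumens near 8 µm. Do this separately for your two depths, because the same dose gives narrower channels deeper down.

After writing, allow up to two hours for the gas to vanish. Then check cross-sections by confocal reflectance and run 0.5 µm fluorescent beads through. Add the HT-1080 cells once beads reach the far reservoir, even if that pushes seeding later into the day.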